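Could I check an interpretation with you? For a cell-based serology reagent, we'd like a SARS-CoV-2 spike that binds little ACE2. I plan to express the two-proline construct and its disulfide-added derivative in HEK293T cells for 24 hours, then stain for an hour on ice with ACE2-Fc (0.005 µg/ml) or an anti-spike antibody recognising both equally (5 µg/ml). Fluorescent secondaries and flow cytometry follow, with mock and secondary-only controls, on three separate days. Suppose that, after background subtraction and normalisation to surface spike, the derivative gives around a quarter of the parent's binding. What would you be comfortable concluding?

My first thought is whether the two prolines could themselves hold the receptor-binding domains down. They mainly prevent refolding to the postfusion state, though, and two-proline spike still raises these domains and binds ACE2 well. They would have to suppress the parent's signal almost to background to spoil this comparison. Both constructs carry them, so I can attribute a difference to the added cysteine substitutions.

Next I wonder about the ACE2-Fc concentration, which is roughly 25 pM. An hour on ice should leave binding well below saturation, which is useful because excess ligand could hide a difference in accessibility. Could the cells exhaust so little ligand? As a rough estimate, 100,000 cells with 100,000 accessible sites each in 100 µl give 0.2 nM sites. At an association rate around 100,000 per molar per second, they would capture under a tenth of it in an hour. Much denser staining could matter, but at similar expression, depletion would shrink the difference. To create a fourfold drop through normalisation alone, I would need both heavy depletion and about fourfold higher expression of the derivative, which the antibody stain would reveal.

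With the parent's signal clearly above mock, I would be comfortable concluding that the derivative binds about 75% less ACE2-Fc per unit of surface spike under these conditions, and that poorer surface expression does not explain it. That makes it a reasonable low-binding candidate for your reagent. The result fits less accessible receptor-binding domains, although it does not measure their conformation, an affinity constant or binding at saturating ACE2. My next step would be to confirm that it retains the epitopes your serology assay needs.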